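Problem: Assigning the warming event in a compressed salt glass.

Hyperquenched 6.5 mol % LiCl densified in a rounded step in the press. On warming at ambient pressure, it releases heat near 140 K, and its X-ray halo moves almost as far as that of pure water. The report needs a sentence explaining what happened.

A hasty report would claim polyamorphism, yet mere relaxation can produce all three signs. Pressure-anneal a sample, scan just past the exotherm without crystallizing it, anneal near 128 K for 30 minutes, cool, and rescan. Two distinct glass transitions, the dense one near 120 K, support polyamorphism. One large transition near 140 K in both scans, matching concentrated LiCl, indicates relaxation, which is likelier here. The rescan alone cannot decide, so check that the first scan lacks the lower transition. Because laboratories report mixed results, confirm that your halo drifts smoothly during stepwise warming.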